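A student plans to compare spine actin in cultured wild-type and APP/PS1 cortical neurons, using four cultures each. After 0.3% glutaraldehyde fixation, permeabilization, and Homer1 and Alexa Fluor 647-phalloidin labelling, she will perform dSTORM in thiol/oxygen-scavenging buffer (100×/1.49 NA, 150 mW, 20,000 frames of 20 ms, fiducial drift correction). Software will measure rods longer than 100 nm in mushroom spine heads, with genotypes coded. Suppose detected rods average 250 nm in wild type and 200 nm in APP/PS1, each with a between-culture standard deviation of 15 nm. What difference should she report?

In dSTORM, dyes blink a few at a time, and their fitted positions build an image with a resolution of roughly 20–30 nm. Phalloidin binds along filamentous actin, glutaraldehyde preserves the network, and Homer1 marks the postsynaptic sites. Actin filaments are only about 7 nm wide and are tightly packed in spine heads, so a detected rod is a resolvable stretch of labelled actin, which may contain several filaments. Lengths of 200–250 nm are comfortably measurable.

One might wonder whether phalloidin coming off during imaging could break long rods into shorter ones. To create a genotype difference, that loss would have to be greater in one group. Each acquisition lasts just under seven minutes, and both genotypes receive the same probe, buffer and illumination, so there is no evident reason for such a bias. Drift is corrected and the analysis is coded, so the comparison stands.

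The independent unit is the culture, giving four values per genotype regardless of how many rods she measures. The difference between the means is 250 − 200 = 50 nm, or 20% of the wild-type value. Its standard error is 15 × √(1/4 + 1/4), or about 10.6 nm. This gives t ≈ 4.7 with six degrees of freedom and a two-sided p of about 0.003. Multiplying the standard error by the critical t value of 2.45 gives a 95% margin of about 26 nm.

She should report that, among detected actin rods longer than 100 nm in mushroom spine heads, mean length was **50 nm, or 20%, shorter in APP/PS1 neurons** than in wild type (95% confidence interval about 24–76 nm; four cultures per genotype).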